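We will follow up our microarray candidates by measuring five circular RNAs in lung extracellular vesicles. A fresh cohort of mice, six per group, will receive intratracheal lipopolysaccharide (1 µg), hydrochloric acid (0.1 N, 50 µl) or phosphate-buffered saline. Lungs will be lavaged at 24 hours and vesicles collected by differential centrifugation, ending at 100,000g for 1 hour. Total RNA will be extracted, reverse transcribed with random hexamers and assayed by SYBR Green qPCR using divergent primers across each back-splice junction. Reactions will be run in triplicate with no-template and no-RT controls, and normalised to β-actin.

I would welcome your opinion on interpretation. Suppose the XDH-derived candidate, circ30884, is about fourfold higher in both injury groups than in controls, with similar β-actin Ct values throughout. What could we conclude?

Following the RNA from the airspace, I first wonder what reaches the pellet. Both injuries bring leukocytes, plasma leakage and cell damage, and 100,000g collects some protein-bound RNA alongside vesicles. Changed cellular sources could readily contribute a fourfold shift, which limits claims about packaging without making the increase false. Similar β-actin Ct values argue against a shrinking denominator, though they don't establish equal vesicle numbers.

At reverse transcription and PCR, I ask whether induced linear Xdh could masquerade as the circle. Divergent primers point away from each other on the linear transcript, so it should give no product. Template switching or mispriming would have to supply most of the signal, which is unlikely with a single product of the expected junction sequence. Sequencing the amplicon and checking RNase R resistance would confirm its identity.

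I would conclude that circ30884 is about fourfold more abundant relative to β-actin in the lavage vesicle fraction after both injuries, supporting the microarray candidate as a shared injury response. I couldn't yet infer more copies per vesicle, selective export or function. Measuring linear Xdh would show whether it tracks its host gene, and RNase treatment with and without detergent would test enclosure.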